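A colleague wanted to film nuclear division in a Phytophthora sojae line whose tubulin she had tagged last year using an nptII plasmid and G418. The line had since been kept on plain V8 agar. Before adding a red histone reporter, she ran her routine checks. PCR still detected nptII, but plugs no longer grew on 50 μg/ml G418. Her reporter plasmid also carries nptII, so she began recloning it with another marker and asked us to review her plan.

Switching markers is customary, but it treats a PCR band as proof that G418 is unusable. A fully silenced copy leaves negligible background, and incoming nptII still confers resistance. Before recloning, she should confirm by RT-PCR that the transcript is undetectable, with actin and a resistant line as controls. She should also check that protoplasts given no plasmid regenerate well without drug but yield nothing on G418. Any transcript or weak growth disqualifies the line, because partial silencing produces many false positives. Few recipients have been tested, so these checks matter. If hers passes, her existing plasmid will serve.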